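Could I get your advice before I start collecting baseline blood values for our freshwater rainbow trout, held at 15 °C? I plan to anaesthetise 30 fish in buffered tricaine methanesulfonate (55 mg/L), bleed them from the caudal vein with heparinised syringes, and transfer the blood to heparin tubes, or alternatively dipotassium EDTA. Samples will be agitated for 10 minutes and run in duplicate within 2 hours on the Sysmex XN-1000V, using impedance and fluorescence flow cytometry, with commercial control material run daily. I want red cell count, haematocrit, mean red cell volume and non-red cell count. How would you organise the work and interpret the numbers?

The anticoagulants need attention first. Besides preventing clotting, dipotassium EDTA acidifies blood and removes divalent cations that support membrane stability. Trout erythrocytes readily take up salt and water, so swelling and some haemolysis are likely within two hours. Haematocrit and mean cell volume could rise enough to distort a baseline while duplicates and commercial controls look normal. Heparin largely avoids this, although thrombocytes can clump.

Netting and anaesthesia can also swell red cells through hypoxia and catecholamine release. Buffered tricaine at this dose should contribute little if the bath is aerated and exposure is brief.

The analyser's lysing reagent leaves erythrocyte nuclei, which can overwhelm a mammalian white cell count. Non-red cells therefore need trout-specific fluorescence gates, checked against manual counts.

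All 30 fish should be sampled into heparin, without substituting EDTA. Anaesthetise them individually at 15 °C, bleed promptly, mix gently and analyse after a short, fixed delay. Check smears for clumps, and compare a subset with chamber counts and spun haematocrits. Report the results as method-specific baselines for heparinised blood, with non-red cells meaning leukocytes plus thrombocytes. Higher volumes in any EDTA samples most likely reflect swelling in the tube.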